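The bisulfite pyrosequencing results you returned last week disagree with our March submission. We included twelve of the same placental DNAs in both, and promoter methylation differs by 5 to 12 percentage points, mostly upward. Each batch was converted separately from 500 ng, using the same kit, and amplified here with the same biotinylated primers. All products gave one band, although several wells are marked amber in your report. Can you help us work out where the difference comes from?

The likeliest cause is a difference between conversion batches, since unconverted cytosine reads as methylation. PCR bias or weak signal could also contribute, even with one clean band.

We should first compare both runs' non-CpG conversion controls, peak heights and analysis settings, and check why those wells were amber. More residual cytosine last week would implicate conversion, while shifts confined to weak wells would call for repeating the PCR.

If you have both sets of converted DNA, please send them for amplification in duplicate on one plate. A persistent gap points to conversion, while agreement points to our PCR or sequencing.

Otherwise, reconvert the twelve together with fresh reagent, including 0, 50 and 100% methylated controls. Avoid pooling the batches meanwhile, as the shift is too uneven simply to subtract.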